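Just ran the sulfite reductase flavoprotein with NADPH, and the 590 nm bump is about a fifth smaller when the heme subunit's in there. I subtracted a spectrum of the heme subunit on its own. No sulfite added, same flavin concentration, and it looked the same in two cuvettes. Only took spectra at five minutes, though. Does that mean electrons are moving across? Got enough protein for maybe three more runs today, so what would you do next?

Possibly, but that drop doesn't establish it. Siroheme also absorbs near 590 nm and changes on reduction, so subtracting the oxidized subunit can distort your semiquinone estimate. By five minutes, oxygen may also have exhausted the NADPH, and binding alone could alter the spectrum.

I'd make all three runs anaerobic, scanning 300 to 750 nm. Keep your current protein concentrations and use about ten NADPH per flavin.

First, record the subunits separately and then mixed without NADPH, which tests for a binding shift in the oxidized proteins. Add NADPH to that cuvette and scan immediately, then every 15 to 30 seconds for ten minutes. Watch 340 nm for NADPH, 455 nm for flavin and the ferric siroheme band near 714 nm, where flavin contributes little. Loss of that band with a Soret change is good evidence of transfer, even if it finishes during mixing.

Second, repeat with flavoprotein alone. Once it settles, add the heme subunit and keep scanning, giving you a control and a transfer test in one cuvette.

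Third, record the heme subunit alone, add NADPH as a control, then add small amounts of dithionite to get a reduced reference for fitting.

If the heme stays oxidized, faster NADPH consumption would point to oxygen, while a persistent difference with NADPH remaining would suggest binding has changed the semiquinone. That could mean less radical, or possibly just weaker absorbance per radical. In that case, compare EPR spin counts on matched samples with and without the heme subunit before reporting a lower yield.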